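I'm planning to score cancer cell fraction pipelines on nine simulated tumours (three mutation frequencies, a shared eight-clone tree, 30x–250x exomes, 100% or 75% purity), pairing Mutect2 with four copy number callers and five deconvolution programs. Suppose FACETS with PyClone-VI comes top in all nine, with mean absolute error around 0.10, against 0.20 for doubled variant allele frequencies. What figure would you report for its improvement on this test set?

Let's put the two errors side by side: 0.20 for doubled allele frequencies and 0.10 for FACETS with PyClone-VI. Both come from the same reads and Mutect2 calls, scored against the same simulated truth. Taken over the same mutations, they are directly comparable.

What else differs between the methods? Doubling assumes a pure, diploid tumour with one mutant copy, whereas the pipeline corrects for purity and copy number as well as clustering. At 75% purity, doubling puts a clonal heterozygous mutation in a diploid region at 0.75, an error of 0.25, while a mutation in a fifth of the cancer cells is off by only 0.05. At full purity, that bias disappears. So purity could explain a fair part of the gap, and it doesn't cancel. But correcting it is part of the pipeline's job, so we would only be misled if we credited the whole gain to clustering.

Next we might worry about having only one eight-clone tree and only exomes. A different tree could change how well clusters separate, and whole genomes would supply more mutations and better copy number segments. Either could reorder closely matched pipelines elsewhere. However, we are asking about this test set, where every method faced the same tree and data type. Neither can alter the difference we measured, and coming top in all nine shows that the lead holds across the mutation frequencies tested.

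So we take 0.20 minus 0.10 and divide by 0.20. We report that FACETS with PyClone-VI reduced mean absolute error in cancer cell fraction by about 50% relative to doubled variant allele frequencies, an absolute reduction of about 0.10, and ranked first in all nine simulated eight-clone tumours.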